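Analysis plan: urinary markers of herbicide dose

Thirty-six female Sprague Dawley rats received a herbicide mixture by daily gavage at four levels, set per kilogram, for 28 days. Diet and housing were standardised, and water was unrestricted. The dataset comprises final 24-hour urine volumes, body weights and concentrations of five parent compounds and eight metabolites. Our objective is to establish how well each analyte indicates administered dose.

Concentration will be the primary measure. Under this design, dilution is probably a minor source of scatter, and multiplying by imperfectly collected volumes could weaken most dose relationships. For polar metabolites we anticipate either losses or R² gains of several hundredths at best. Because support for that expectation is limited, each analyte will be assessed separately.

We will first examine volume against dose to determine whether conversion would alter the signal. We will then calculate amount (concentration × volume) and amount per kilogram.

For detected results, log concentration and log volume will be centred within dose groups, and the former regressed on the latter. Only slopes below −0.5 will indicate that volume multiplication reduces log-scale scatter.

All measures will be fitted against dose in the same animals. We will obtain 95% intervals for R² differences from 2,000 bootstrap resamples of rats within groups. Amount will replace concentration only where the interval lies wholly above zero.

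Rank correlations and adjacent-dose separation will be reported to help identify plateaus. A modest R² alone will not be attributed to dilution.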